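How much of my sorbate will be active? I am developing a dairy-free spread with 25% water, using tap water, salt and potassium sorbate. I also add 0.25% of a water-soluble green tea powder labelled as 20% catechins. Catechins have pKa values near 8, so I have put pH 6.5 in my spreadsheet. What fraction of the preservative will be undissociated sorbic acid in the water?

Best answer: Check that pH first. Your estimate ignores 80% of the powder, which may include acid added to stabilise the catechins. Such extracts can take weakly buffered water to the low fours, although the evidence is narrow and your sorbate will resist the fall.

Dissolve 10 g of powder per litre of your complete water phase and measure the pH. The undissociated fraction is 1/(1 + 10^(pH − 4.76)). That gives about 2% at pH 6.5 but 65% at pH 4.5, so your answer depends heavily on this reading.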